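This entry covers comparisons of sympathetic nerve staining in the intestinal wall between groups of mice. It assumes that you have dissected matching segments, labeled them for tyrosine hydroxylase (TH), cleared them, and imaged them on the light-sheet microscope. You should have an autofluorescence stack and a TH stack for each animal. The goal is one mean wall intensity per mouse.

Most people first outline untorn wall on autofluorescence, but tissue that looks whole may have lost its outer muscle and myenteric plexus. Follow these steps blinded.

1. Reconstruct 3D surfaces from both channels and rotate them, because peeling barely shows in slices.
2. Keep only wall with complete myenteric and submucosal plexuses, since missing layers take signal away.
3. With TH displayed, cut out bundles entering from the mesentery, because they inflate the mean.
4. Exclude mucosa and lumen, which add nonsympathetic signal, then divide summed original TH intensity by the remaining volume.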